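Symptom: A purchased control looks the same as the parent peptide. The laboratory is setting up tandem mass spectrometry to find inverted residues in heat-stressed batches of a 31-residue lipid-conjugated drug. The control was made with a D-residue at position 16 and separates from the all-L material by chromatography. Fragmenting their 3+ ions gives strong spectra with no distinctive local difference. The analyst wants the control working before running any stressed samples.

Remedy: Isolate 4+ instead. Lowering charge to restrain protons can erase the positional signal despite excellent fragmentation, for reasons that remain unknown.

Repeat higher-energy collisional dissociation on both materials. Express each doubly charged y ion as a fraction of all matched fragment intensity, then calculate control minus parent across replicates. Look for a significant gain near y15 or y14, which arise one and two bonds C-terminal to residue 16. Proceed with whichever charge recovers that site, since 4+ is not proven for every sequence. Even then, inversions near the termini may go unseen.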